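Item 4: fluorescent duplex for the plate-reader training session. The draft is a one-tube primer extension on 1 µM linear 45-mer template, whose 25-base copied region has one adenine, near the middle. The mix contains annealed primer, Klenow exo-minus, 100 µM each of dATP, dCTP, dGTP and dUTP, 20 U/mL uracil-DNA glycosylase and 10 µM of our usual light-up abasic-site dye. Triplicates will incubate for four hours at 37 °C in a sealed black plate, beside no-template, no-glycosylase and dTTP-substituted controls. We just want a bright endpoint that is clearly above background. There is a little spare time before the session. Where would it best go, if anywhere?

One adenine in the copied region gives one uracil per extended primer, so the reaction can make up to about 1 µM of abasic sites, with dye in tenfold excess. That is ordinarily a comfortable concentration for a plate reader. The site will have roughly a dozen base pairs on one side and more on the other, so it should sit in stable duplex at 37 °C.

A bright well could also come from dye binding to ordinary duplex, to the proteins or to primer-derived products. The no-glycosylase and dTTP controls both contain full duplex without abasic sites, and the no-template control contains the primer and both enzymes. Each of those sources would therefore show up in wells already on the plate.

A dim well could result if the glycosylase removed uracil before the polymerase had extended past it, leaving a poor primer end. However, the glycosylase acts poorly on uracil at the very 3′ end, and Klenow with 100 µM nucleotides should move on quickly. Free dUTP is not a glycosylase substrate, so the supply is safe. The abasic site also forms in the new strand, which never has to serve as a template, so the polymerase has no lesion to read through. Strand cleavage could cost some signal, but the mix contains no dedicated abasic-site nuclease, and most sites should survive four hours in an ordinary polymerase buffer. The dye is already familiar, and the seal limits evaporation.

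None of these gives a good reason to expect a weak or misleading endpoint, and a training session needs neither maximum yield nor the shortest incubation. Run the draft as written and keep the spare time.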